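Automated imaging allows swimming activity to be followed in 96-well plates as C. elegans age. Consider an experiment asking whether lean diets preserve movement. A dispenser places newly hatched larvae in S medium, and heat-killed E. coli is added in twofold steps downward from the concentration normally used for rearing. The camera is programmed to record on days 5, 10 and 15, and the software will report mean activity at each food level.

Such a series should be applied to animals that have finished developing. Rear one population at the established concentration, wash it at young adulthood, and then dispense it into the graded wells. Verify the stage before recording.

The reason is that normal growth on heated bacteria shows only that a minimum has been met. Heating probably destroys nutrients that larvae need, and the very first dilution can divert them into the arrested dauer stage. Living bacteria may be thinned some thirtyfold before this happens. The software could therefore report differences between larvae and adults as effects on aging.

The size of this margin is poorly established. When larval diet is itself the subject, run a trial plate covering every intended concentration, with live-food wells for comparison. Hold food preparation, storage and worms per well constant. Count adults daily for a week, and test thin, dark, non-pumping larvae in 1 percent SDS, which dauers survive. Retain only concentrations at which almost all animals mature, and repeat the trial for each batch.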